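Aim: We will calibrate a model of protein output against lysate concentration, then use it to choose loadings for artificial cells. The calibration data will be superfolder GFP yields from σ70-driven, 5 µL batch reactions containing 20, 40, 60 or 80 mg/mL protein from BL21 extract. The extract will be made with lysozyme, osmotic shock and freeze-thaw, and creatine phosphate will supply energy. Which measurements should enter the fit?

Each loading will be run at 1×, 2× and 3× nucleoside triphosphates (NTPs), where 1× is 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. The optimum shifts upward with loading, most likely through faster nucleotide consumption. Fixing NTPs at 1× would build in a loss of about 80% at the top loading, where doubling them roughly triples yield. Fixing them high would inhibit the lowest loading. We will therefore fit yield against both variables and select each loading together with its own NTP dose.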